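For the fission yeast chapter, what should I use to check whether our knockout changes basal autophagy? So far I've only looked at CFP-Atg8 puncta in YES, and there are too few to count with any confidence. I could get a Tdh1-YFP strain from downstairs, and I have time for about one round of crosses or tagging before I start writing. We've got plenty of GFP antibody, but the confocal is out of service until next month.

I'd get the Tdh1-YFP strain, cross it to your knockout and blot for free YFP. Tdh1 is an abundant cytosolic protein, so its cleavage in the vacuole reports bulk autophagy, and your GFP antibody should recognise both YFP and CFP. Scarce Atg8 puncta are normal in YES, so I wouldn't wait for the confocal.

Ask downstairs whether they also have the reporter in an autophagy mutant such as atg5Δ, since you need that to show that a faint band is autophagic. If not, make it in parallel. Check mating types and markers first, and keep three knockout and three wild-type reporter segregants from the cross. If your gene is tightly linked to tdh1 or the knockout mates poorly, tag tdh1 directly in both backgrounds. Autophagy mutants can mate badly without nitrogen, so deleting atg5 in the reporter strain is the safer route for that control.

Keep cultures in log phase in YES at 30°C for about a day and harvest 5 to 10 OD units at an OD600 near 0.5, as overgrowth can mimic raised basal autophagy. Wash part of each culture three times and shift it to EMM without nitrogen for about six hours and overnight as positive controls. Make TCA extracts with bead beating, run a 12% gel, and measure free YFP as a fraction of total YFP signal in three independent experiments. The full-length band saturates long before basal free YFP appears, so run a heavy load alongside a tenfold dilution.

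While the cross is going, blot your existing CFP-Atg8 strains the same way. That needs no construction and gives you a fallback for the chapter, although it reports Atg8 turnover rather than bulk cargo.

An increase will be much easier to show than a decrease. If wild type looks like atg5Δ in YES and your knockout does too, report basal flux as below detection and use the starved samples to say whether induced autophagy is intact.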